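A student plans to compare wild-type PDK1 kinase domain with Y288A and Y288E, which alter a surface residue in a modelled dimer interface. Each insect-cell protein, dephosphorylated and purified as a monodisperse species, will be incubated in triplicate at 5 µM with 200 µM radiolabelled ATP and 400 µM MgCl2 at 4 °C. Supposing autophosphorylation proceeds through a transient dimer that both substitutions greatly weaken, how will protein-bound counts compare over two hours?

Protein-bound counts report phosphate added to the dephosphorylated kinase, chiefly at Ser241 in the activation loop. If transfer occurs within a transient dimer, its rate depends on how much productive dimer forms. Weakening an already weak interface should therefore slow labelling at 5 µM.

One concern is that replacing Tyr288 could misfold or inactivate the kinase, lowering counts for an unrelated reason. To mimic a strong dimerisation defect, both substitutions would have to remove most intrinsic activity. That is unlikely for a surface residue when both proteins purify as monodisperse species. A peptide assay using comparably phosphorylated proteins would support the mechanistic interpretation, but the predicted ranking does not depend on it.

The reaction conditions could also obscure the difference if they stopped wild type from reacting or let every sample finish early. However, ATP is in fortyfold excess over protein, and the magnesium is sufficient to complex most of it. Cooling to 4 °C slows catalysis without abolishing it and makes early completion by greatly impaired mutants unlikely.

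Wild type should therefore accumulate counts substantially faster, with Y288A and Y288E both remaining well below it over the two hours, though probably above background. The gap may narrow late if wild type approaches its plateau, so early slopes give the best comparison. Nothing given establishes which mutant will be slower.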